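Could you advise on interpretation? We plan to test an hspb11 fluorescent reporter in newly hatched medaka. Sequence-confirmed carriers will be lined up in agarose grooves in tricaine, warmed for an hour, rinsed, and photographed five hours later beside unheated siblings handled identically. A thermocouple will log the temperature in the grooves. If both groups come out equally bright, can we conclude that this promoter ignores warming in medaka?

Most people would ask whether the fish really warmed up, but your thermocouple will answer that. My concern is that every group receives something that acts on the responding tissue.

An aid to measurement can alter the process measured, and controls that share it cannot reveal this. In squid, a fluorescent signalling sensor can make a strongly clumping bacterial strain form loose little groups, possibly through heavy expression, so that it seems poor at clumping.

Your aid is tricaine, which quiets muscle. If the promoter needs that muscle working, you would call a responsive construct unresponsive.

In zebrafish embryos, mild heat appears to induce the hspb11 reporter through increased muscle activity, and tricaine during just the heating hour abolishes the response. For medaka this is only a suspicion, but it blocks your conclusion. Run heated and unheated fish with and without tricaine, 20–30 per group, and divide each heated mean by its matching control. A rise only without the drug would implicate anesthesia. Let the drug-free fish swim throughout induction, and immobilize them only for the photographs.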